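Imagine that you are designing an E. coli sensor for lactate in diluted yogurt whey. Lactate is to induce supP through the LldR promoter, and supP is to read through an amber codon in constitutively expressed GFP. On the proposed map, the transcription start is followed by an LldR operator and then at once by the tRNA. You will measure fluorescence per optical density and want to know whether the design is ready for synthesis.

The operator lies after the transcription start, so it becomes a 5′ extension on the tRNA.

**1. Why is it unsafe to leave that extension to RNase P?**

Although the enzyme removes natural leaders, this direct fusion can leave supP wholly nonfunctional. Whey rich in lactate could then look lactate-free. A retained extension and poor RNA accumulation are both candidate explanations.

**2. Would a dark sensor prove that trimming had failed?**

No. Compare it, induced and uninduced, with a ribozyme-containing version, a constitutive suppressor and no suppressor, in a suppressor-free host with normal release factors. If the ribozyme version lights up and the fusion does not, you have shown that the fusion fails, which fits either explanation.

**3. What should be sent for synthesis?**

Choose a cassette with a hammerhead ribozyme, which restores supP activity under this promoter. A natural leader behind the operator has not been established to do so. Retain the operators, insert the hammerhead directly ahead of supP, make its 5′ arm complementary to the start of the tRNA, and aim the cut immediately before the tRNA's first nucleotide.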